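An assay with a hidden second condition undercounts whatever meets only the first. Take young brain organoids, which have an enzyme converting one thyroid hormone into another. Look for the product in their culture fluid and you may find nothing, possibly because it is trapped or degraded inside the cells. Disrupt the tissue and the conversion becomes measurable.

Or take an actin-like protein that works in brine. Centrifugation shows that it polymerises, while light scattering can suggest that it doesn't, probably because scattering needs the polymers to cluster. The mechanisms differ, but each blank conceals a real activity.

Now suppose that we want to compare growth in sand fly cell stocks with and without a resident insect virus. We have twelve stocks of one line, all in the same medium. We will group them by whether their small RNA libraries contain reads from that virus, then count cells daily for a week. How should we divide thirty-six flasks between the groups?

Before allocating anything, ask how membership is decided. We are sorting by a reaction to the thing of interest, so any carrier that doesn't react lands among the controls. Here the cells must turn viral RNA into small pieces, much as the organoid must release its product or the polymers must cluster. Infected controls could shrink a real growth difference, and extra flasks would only make the wrong estimate more precise.

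We know that a mosquito stock can harbour densovirus with essentially no viral small RNAs while a sister stock makes them abundantly. Whether sand fly cells do likewise needs checking, so treat every stock without viral reads as unclassified. Test all twelve by RT-PCR, with random priming, two viral targets and a host gene. Assign controls only on properly controlled negatives. If both groups still exist, give each stock three flasks, and analyse stocks as your replicates.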